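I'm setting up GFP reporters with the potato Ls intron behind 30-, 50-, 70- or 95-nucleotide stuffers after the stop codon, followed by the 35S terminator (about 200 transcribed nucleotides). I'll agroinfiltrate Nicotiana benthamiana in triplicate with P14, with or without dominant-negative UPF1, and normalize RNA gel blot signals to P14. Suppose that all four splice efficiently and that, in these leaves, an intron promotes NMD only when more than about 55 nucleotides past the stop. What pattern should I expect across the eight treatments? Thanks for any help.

I'll follow one of these transcripts from the nucleus. It is spliced, acquires an exon junction complex roughly 20 to 24 nucleotides upstream of the new junction, and is exported to meet a ribosome. With the 30- or 50-nucleotide stuffer, that complex lies close enough to the stop codon to be displaced by the ribosome, so termination looks normal. With 70 or 95, it survives downstream and helps UPF1 mark the message for decay. Fresh transcripts keep arriving over the days after infiltration, with P14 holding off silencing, so the blot should reflect that continuing balance of synthesis and decay.

I do wonder whether the terminating ribosome also senses the stuffer simply as extra distance to the poly(A) tail, since plants degrade messages with long 3′ UTRs even without an intron. After splicing, though, these UTRs are about 230, 250, 270 and 295 nucleotides. Length-dependent decay is graded and generally becomes substantial at roughly 300 to 350 nucleotides and beyond. It might trim the longest reporter a little, but to mimic the intron effect it would have to switch on sharply between 250 and 270, which is unlikely. An intronless 95-nucleotide version would measure any contribution.

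The 50-nucleotide construct is also near the boundary, so I'd count any cloning-site or exonic flanking bases in its true stop-to-junction distance. As described, it stays below the threshold.

I therefore expect six high signals and two low ones. Without dominant-negative UPF1, the 30 and 50 reporters should be abundant, while the 70 and 95 reporters should be clearly reduced. With it, the 30 and 50 reporters should change little, and the 70 and 95 reporters should rise towards their level, perhaps incompletely because inhibition is partial. The main feature should be a step between 50 and 70, with all four running at the spliced size.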